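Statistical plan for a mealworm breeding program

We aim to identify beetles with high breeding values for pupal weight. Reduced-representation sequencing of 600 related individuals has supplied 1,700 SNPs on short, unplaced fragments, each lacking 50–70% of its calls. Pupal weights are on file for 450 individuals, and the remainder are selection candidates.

Gaps will be filled three ways, using genotypes alone: random forest regression, expectation maximization and marker means. The method giving the highest GBLUP predictive correlation for pupal weight, over identical repeated folds, will be adopted.

Near-zero median R² on masked calls will not eliminate a method. Means erase more relationship information as gaps multiply, so the alternatives tend to offer most where single genotypes are hardest to recover. Because that pattern comes from crops, this comparison will test it in beetles. Winning will not validate individual imputed calls.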